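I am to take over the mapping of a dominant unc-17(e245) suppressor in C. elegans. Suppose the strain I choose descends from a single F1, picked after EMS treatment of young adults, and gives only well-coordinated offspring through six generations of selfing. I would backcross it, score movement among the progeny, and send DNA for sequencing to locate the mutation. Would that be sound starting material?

The mention of young adults makes me stop for a moment. When parents get EMS at that age and suppressors are picked in the F1, most fertile candidates never hand the trait down, probably because the mutation is in their bodies and missing from their germlines. If I were setting up a fresh F1 selection, I would treat synchronized L1 to L3 larvae and check each candidate's F2.

But this strain would have six generations of suppressed descendants behind it. The failure I am thinking of shows itself at the very first step, as an F1 with no suppressed offspring. A line that breeds true has already carried its mutation through the germline again and again, and the age of the original parent no longer has any bearing on that. Repeating the mutagenesis would only cost me time and a perfectly good allele.

I will keep the strain, freeze a portion, and set up the backcross in the ordinary way.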